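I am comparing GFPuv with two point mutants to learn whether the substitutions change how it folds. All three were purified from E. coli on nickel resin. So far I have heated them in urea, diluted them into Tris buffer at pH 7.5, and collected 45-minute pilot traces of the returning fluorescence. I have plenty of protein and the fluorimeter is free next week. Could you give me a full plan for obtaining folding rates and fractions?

Fluorescence recovery can include chromophore maturation even when you have never deliberately reduced the chromophore. Preparations apparently carry misfolded, immature protein that refolds and then matures, typically accounting for 10–20% of recovery. Mistaking this for proline-limited folding makes that rate about eightfold too low for GFP, and your pilots are probably too short to resolve it.

1. Heat each protein for 10 minutes at 95 °C in 8 M urea with 1 mM DTT. Dilute 100-fold into aerated buffer at 25 °C, and use undenatured protein to correct for bleaching.

2. Prepare a parallel sample of each with 5 mM dithionite in the denaturant only. Fit its recovery to F = A[1 − exp(−kmat·t)]. Do not reuse the parent's value for the mutants, since variants range over roughly 0.01–0.1 min⁻¹.

3. Read at least every 25 seconds initially, and continue both runs for about five maturation half-times. That means about three hours at 0.02 min⁻¹.

4. Fit the dithionite-free curves to F = A1[1 − exp(−k1·t)] + A2[1 − exp(−k2·t)] + A3[1 − exp(−k3·t)], with k3 unconstrained. Reasonable starting values are 1.5, 0.15 and 0.02 min⁻¹. The first two conventionally represent folding with correct and incorrect proline isomers. Remove the third term if the data do not warrant it.

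5. Make the decisive comparison between each protein's k3 and kmat. Agreement within uncertainty assigns that phase to maturation, especially if both shift together across mutants. Disagreement means you should examine trapped intermediates or aggregation. If kmat approaches k2, hold k3 at kmat and flag the amplitudes as uncertain.

6. For matching proteins, report A1/(A1 + A2) and A2/(A1 + A2) as folding fractions, and A3/(A1 + A2 + A3) as the maturation share. Say whether your yield includes A3, which inflates it. Give your scheme a separate branch running from unfolded immature protein through folded dark protein to fluorescent protein.

The immature population is only inferred. You can test it by excluding oxygen, which should suppress the third phase, or by seeking species 2 or 20 Da heavier with intact mass spectrometry.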